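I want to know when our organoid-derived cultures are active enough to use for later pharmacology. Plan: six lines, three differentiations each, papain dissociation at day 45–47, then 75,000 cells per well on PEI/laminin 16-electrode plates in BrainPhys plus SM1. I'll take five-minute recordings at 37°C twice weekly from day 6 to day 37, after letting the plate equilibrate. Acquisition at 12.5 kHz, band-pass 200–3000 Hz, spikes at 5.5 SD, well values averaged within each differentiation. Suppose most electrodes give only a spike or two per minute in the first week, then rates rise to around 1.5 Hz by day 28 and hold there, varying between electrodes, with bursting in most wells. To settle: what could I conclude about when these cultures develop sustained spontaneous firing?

The obvious reading is that the cultures are nearly silent in the first week, become progressively more active, and reach sustained spontaneous firing by about four weeks after plating.

That would be undone if the threshold crossings were mostly electrical noise. For Gaussian noise, a 5.5 SD threshold is exceeded in roughly four samples per hundred million. At 12.5 kHz there are 750,000 samples a minute, giving a few hundredths of a false event per electrode per minute. Real noise is less well behaved, but the early recordings provide a practical ceiling. Even if every first-week spike were false, the background would be one or two per minute, against about 90 per minute at 1.5 Hz. That is roughly 1–2% of the plateau.

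To explain the rise, artefacts would have to increase some fiftyfold or more on the same plates, with the same settings and temperature, and then level off. They would also have to vary between electrodes and form bursts in most wells. Nothing in the plan gives a reason for that, whereas neurons recovering from dissociation, regrowing processes and forming synapses are expected to behave this way. Noise could account for some of the sparse early events, so I would not date the very first spikes from those, but it cannot plausibly shift the plateau.

The obvious reading holds. Under these conditions, the cultures develop sustained spontaneous firing of around 1.5 Hz, with bursting in most wells, by about day 28 after plating, or day 73–75 of differentiation. Twice-weekly recording places that point to within roughly three or four days, and the activity persists through at least day 37. Days 28–37 are the window to use for pharmacology, with each well's pre-drug recording as its baseline.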